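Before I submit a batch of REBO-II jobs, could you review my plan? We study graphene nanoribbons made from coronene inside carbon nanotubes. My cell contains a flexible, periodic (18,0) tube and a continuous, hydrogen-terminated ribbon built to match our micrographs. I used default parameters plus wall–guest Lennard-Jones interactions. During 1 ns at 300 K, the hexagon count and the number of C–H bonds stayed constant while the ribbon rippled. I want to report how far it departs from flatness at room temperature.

Keep the default parameters and proceed with equilibrium sampling. Changing the C–H attraction is useful when separate hydrocarbons must shed hydrogen and fuse during a short run at 3000 K. In that case, its exponent is raised to about 1.54 Å⁻¹, with care to preserve edge capping. Your ribbon is already assembled, so no reaction needs accelerating. Constant ring and bond counts are exactly what you should expect at 300 K.

First check that the ribbon and tube repeat lengths fit the cell without appreciable strain, since compression can cause buckling. Minimize, equilibrate at 300 K, and discard the period during which energy or shape is drifting.

For each remaining frame, fit a plane to the ribbon atoms and calculate their mean absolute distance from it. Average over time, estimating uncertainty from blocks longer than the correlation time. Repeat with independent velocities and starting orientations, and try a longer cell, because short periodic cells suppress long ripples and twists. Report the mean, its uncertainty and the cell length as the room-temperature result for standard REBO-II with your dispersion term.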